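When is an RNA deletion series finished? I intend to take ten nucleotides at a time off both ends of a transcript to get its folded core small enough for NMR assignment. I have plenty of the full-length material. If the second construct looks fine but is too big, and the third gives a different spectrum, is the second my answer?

Most people would settle for the second, but shorter fragments can recover. Without magnesium, mouse AS-Uchl1 SINE B2 RNA loses native core pairing when both ends lose 30 nucleotides, then regains it with additional 3′ cuts. Deleting another single nucleotide brings non-native peaks.

Only measurement will show whether yours recovers. Superimpose fragment and full-length imino spectra, which show base pairing, with buffer, temperature and concentration matched. Accept fragments that keep the core peaks and add none. Carry on past the third construct, adjusting the ends separately, and confirm your pick against the parent by 2D NOESY.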